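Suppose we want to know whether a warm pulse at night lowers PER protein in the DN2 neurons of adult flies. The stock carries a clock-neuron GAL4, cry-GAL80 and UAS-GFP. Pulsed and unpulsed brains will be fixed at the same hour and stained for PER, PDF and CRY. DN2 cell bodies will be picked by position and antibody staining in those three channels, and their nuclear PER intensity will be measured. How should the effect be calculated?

Start with what produces each signal. GFP appears wherever GAL4 is active and GAL80 fails to repress it. In adult brains, that can include CRY-positive s-LNvs and DN1as despite cry-GAL80. A measurement selected by GFP could thus combine target and unwanted cells, and would need a group-by-group check of the labeling.

The PER signal arises differently. The antibody binds the cell's own protein, so the reading for one nucleus is its PER signal plus background. Here, position and antibodies also decide which nuclei enter the sample. Neither the reading nor the selection depends on GFP, so additional green cells cannot change which neurons are scored.

The ordinary calculation follows:

1. With treatment concealed and imaging settings fixed, take each DN2's mean nuclear intensity and subtract nearby background.
2. Average these values within each brain, since its cells are not independent replicates.
3. Calculate the effect as the mean of the pulsed brains minus the mean of the unpulsed brains, with a confidence interval.

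Use the existing stock and report that difference as the DN2 response.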